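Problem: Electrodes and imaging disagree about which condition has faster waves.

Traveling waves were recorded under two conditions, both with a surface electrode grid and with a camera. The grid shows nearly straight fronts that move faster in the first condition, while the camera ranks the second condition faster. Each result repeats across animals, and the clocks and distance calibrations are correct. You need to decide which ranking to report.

Widely spaced channels average differently oriented arrival-time gradients, making complex waves look straighter and faster. The condition with more fine structure can therefore overtake the other on an identical grid. Straight fronts on that grid cannot exclude this.

Downsample both conditions' camera signals in steps to the electrode spacing, detecting waves afresh each time. Plot speed and planarity against spacing. Trust a ranking only if it persists toward finer spacing, and report crossing curves as scale-dependent. If the techniques still disagree at matched spacing, examine dose, transition detection, and signal type.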